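A fluorescent reporter carrying a long target sequence can keep glowing despite a good gene-silencing RNA, possibly because cuts far from the fluorescent gene let protein production continue. RNAs aimed at distant sites therefore look weaker than they are.

Hi-C, which sequences contacts between stretches of DNA, overcounts the inactive X chromosome, possibly because its folding changes how many contacts are recovered. A difference in shape would then pass for extra copies. Both scores respond to something besides their intended subject.

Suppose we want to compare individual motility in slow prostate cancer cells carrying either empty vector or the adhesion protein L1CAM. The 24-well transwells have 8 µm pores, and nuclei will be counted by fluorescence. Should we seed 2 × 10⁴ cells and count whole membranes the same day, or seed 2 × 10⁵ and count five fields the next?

These groups also differ in a side property, which can distort their ranking as position does and folding may. Given neighbours and time, adhesive cells probably retain one another above the membrane, so the faster line can appear slower, although evidence for reversal comes from one line.

Choose the sparse, short assay, even for slow cells. Pilot both lines at 4, 8 and 16 hours, and fix at the first countable time while cells remain mostly single. Run the dense inserts alongside at matched times, and if the L1CAM-to-vector ratios disagree, report both and use the sparse one for individual motility.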